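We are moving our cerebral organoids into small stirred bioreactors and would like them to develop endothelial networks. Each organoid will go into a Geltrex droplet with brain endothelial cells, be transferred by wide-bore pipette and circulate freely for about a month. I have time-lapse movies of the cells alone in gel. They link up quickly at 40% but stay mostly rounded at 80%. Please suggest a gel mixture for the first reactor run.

Begin with 80%, made from 20 µL of Geltrex and 5 µL of cells at 10 million per mL. Your movies omit the organoid. The gel holds the cells only until its breakdown brings them to the tissue surface, where networks can develop. Meanwhile, it must survive pipetting and stirring, and 60% is already fragile in shaken culture. Stirred reactors need their own check, so run neighboring concentrations with organoids, counting intact droplets and staining for CD31. Go softer only if networks on the tissue are inadequate and those droplets hold together.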